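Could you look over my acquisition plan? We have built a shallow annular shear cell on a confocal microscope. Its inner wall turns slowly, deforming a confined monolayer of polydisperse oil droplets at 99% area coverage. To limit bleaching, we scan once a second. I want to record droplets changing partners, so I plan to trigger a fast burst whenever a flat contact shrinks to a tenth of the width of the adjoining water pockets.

That trigger may miss most events. Slow wall motion does not ensure slow contacts: they can collapse from about one junction width in a small fraction of a second, even without adhesion.

First, film a small region continuously at high speed. Plot flat length divided by junction width for many exchanges, and locate where the rapid drop starts. Repeat with different frame intervals and rotation speeds, since the one-width estimate comes from just one emulsion system. Then set your trigger comfortably above the measured onset, allowing for shrinkage between scans.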